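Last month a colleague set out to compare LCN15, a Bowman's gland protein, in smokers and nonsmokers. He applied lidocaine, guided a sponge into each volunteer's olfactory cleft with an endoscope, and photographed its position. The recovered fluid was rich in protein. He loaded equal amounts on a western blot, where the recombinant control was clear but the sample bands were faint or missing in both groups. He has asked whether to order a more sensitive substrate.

Abundant protein with hardly any gland marker, even in nonsmokers, suggests that little of this fluid came from olfactory mucosa. The photographs only establish where the sponges sat. Because olfactory tissue is patchy and recessed, they probably absorbed mainly respiratory secretions, and a brighter substrate would leave that mixture unchanged.

He should resample by head-down lavage, which can raise LCN15 per unit protein about tenfold. With the volunteer kneeling and their forehead on the floor, he should run 1 mL of 37°C saline into one nostril. After a minute, the volunteer stands and the fluid is caught, frozen in liquid nitrogen and stored at −80°C. He can begin with 2 µg of protein per lane and quantify LCN15 relative to total protein by ELISA.

This advice rests on little evidence, so he should verify it against respiratory mucus from a ten-minute nostril sponge. Dividing each sample's normalized LCN15 by the respiratory value will show whether lavage beats his original collection. He can then compare smokers with nonsmokers of similar age.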